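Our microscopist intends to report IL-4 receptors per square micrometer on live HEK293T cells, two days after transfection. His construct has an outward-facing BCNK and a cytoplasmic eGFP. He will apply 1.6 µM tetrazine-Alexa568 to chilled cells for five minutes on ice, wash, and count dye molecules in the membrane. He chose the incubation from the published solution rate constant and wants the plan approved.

Solution kinetics will mislead him. For the one site characterized in this system, a burst lasting a minute or two gives way to a rise over ten times slower, and his recipe marks roughly one receptor in five. Warming barely helps, while stronger dye offers shrinking gains and makes cells look abnormal. Other laboratories report mixed results, so he must test his own cells.

1. React 100 nM dye with a 500-fold excess of BCNK for 30 minutes to relieve quenching.
2. Obtain its brightness per molecule, and eGFP's, by fluorescence correlation spectroscopy at his imaging settings.
3. In 15-40 cells, divide each membrane count rate by the matching brightness.
4. Calculate the labeled fraction as 0.8 × dye number/eGFP number, since some eGFP is dark.

This calibration is reproducible, though never directly compared with calculated yields. He should run it at 2, 5 and 30 minutes, subtracting background from cells without BCNK. To exclude eGFP overcounting, a saturating, fully labeled 1:1 ligand must read 100% on BCNK-free receptor.

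If labeling nears completion in healthy cells, he can use the shortest sufficient time. Otherwise, he should fix his conditions and divide every density by the measured fraction.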